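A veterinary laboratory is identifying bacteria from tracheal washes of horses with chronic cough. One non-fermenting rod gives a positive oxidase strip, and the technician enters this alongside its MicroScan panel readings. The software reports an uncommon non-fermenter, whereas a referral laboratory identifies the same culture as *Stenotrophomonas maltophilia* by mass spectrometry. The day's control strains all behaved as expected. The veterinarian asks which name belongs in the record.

Retest oxidase with another manufacturer's verified product before repeating the panel.

**1. Why start there?**
Oxidase readings for *S. maltophilia* can depend on the product, and one positive entry can make MicroScan name another species. Identical strips would share any bias.

**2. What counts as verified?**
The product passes standard controls and reads confirmed *S. maltophilia*, ideally ten or more, as negative. Controls alone miss borderline behavior. Evidence is sparse, so compare both products locally.

**3. What follows the retest?**
If negative, recalculate the identification with unchanged wells. If positive, keep the entry, because some strains truly are positive.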